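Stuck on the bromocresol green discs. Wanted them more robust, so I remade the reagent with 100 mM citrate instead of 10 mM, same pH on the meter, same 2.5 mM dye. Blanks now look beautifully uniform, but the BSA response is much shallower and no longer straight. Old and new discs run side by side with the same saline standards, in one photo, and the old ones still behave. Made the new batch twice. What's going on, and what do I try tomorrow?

The extra citrate is almost certainly the cause, since excess buffer can flatten and bend bromocresol green's response on paper. The mechanism is less certain. It may weaken dye binding, through higher ionic strength and competition for BSA's positive sites. It may also hold the wet spot at a different pH despite the same meter reading, or suppress a pH shift from your standards that inflated the old response.

Tomorrow, make discs with 10, 25, 50 and 100 mM citrate at the same pH, plus 10 mM with about 150 mM NaCl. Run them in one photo. If salt mimics the loss, ionic strength is responsible. Also test the old discs with standards and blank adjusted to the reagent's pH. If that slope drops, some of your old signal was pH.

Keep the lowest citrate concentration that gives acceptable blanks, probably 10 to 25 mM. Then compare pH 4, 5 and 6 by slope and linear range, as the optimum on paper is often near 5. Check with spiked real samples, which can override weak buffer. If none works, try succinate, or return to 10 mM and match the pH of samples and standards.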